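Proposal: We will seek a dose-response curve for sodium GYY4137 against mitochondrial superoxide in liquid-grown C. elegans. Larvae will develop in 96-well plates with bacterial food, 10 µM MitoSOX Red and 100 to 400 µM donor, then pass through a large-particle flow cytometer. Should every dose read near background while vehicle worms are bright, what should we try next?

Review: Throughout the incubation, the substance under test can act on something the readout requires. If that requirement fails, the output stops tracking the property of interest. After spinal injury, for instance, mice lacking alpha-synuclein can walk worse despite retaining more nerve fibres, probably because walking also needs dopamine drive.

Your readout needs functional dye much as walking needs that drive. Without it, every dose would look maximally effective, and simply diluting the donor might yield a handsome curve of dye interference.

On agar, 100 µM GYY4137 can quench 10 µM MitoSOX and mimic superoxide suppression. The evidence is slight, and in liquid this remains a suspicion. Check each dose in worm-free medium with xanthine and xanthine oxidase, subtracting matched dye-free blanks. Less signal than with vehicle would make co-exposure unreliable. In that event, try treating without dye, washing three times in M9, and staining all groups in identical donor-free medium.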